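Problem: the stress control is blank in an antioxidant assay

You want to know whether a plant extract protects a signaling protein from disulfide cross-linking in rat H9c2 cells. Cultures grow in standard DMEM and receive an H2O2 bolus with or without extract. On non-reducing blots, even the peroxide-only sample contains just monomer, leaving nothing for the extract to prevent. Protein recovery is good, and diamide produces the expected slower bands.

Most people first repeat the exposure in PBS, assuming that serum or pyruvate consumed the peroxide. That removes external scavengers but leaves cells conditioned by their growth medium. High glucose can suppress detectable disulfides, probably by feeding the NADPH supply used to reduce them.

Check the bottle. If it lists 4.5 g/L glucose, establish cultures at 1 g/L before the experiment and perform the challenge at 1 g/L as well. Find a suitable lead time by testing one night against several days. Carry the original cultures in parallel, and leave a dish of each unchallenged to detect oxidation caused by the medium change.

Collect early, initially at about 15 minutes. Incubate with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide, and immunoprecipitate. Count only discrete bands that return to monomer with reductant.

This remedy has thin support, from tagged p53 in one human line, so verify it in H9c2 cells. Once peroxide gives a dependable signal, test the extract in that same medium and specify its glucose content.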